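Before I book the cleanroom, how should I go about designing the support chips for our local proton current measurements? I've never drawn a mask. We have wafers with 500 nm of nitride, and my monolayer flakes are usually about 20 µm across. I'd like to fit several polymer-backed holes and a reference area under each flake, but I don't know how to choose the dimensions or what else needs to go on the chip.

I'd start with a 3 by 3 array of 2 µm holes on a 4 µm pitch. That spans 10 µm, leaving about 5 µm on each side for adhesion and transfer error. Omit one corner hole, so that you can tell the orientation and have flake on solid nitride as your zero-current reference. This suits droplets around 200 nm. For droplets nearer 1 µm, use four 3 µm holes on a 6 µm pitch. Add a couple of holes about 25 µm away to stay uncovered as bare polymer controls.

You need two masks, one for the front holes and markers and one for a back opening, through which KOH etches the silicon to leave a nitride window. Aim for a window about 80 µm wide on a 10 mm chip, if that fits your holder. In (100) silicon, the back opening must be the window width plus 1.41 times the wafer thickness, so about 820 µm for a 525 µm wafer. Align it to the flat and measure the thickness first, since a 25 µm error changes the window by 35 µm.

Check that the nitride is on both sides and is low-stress LPCVD, and that the wafers are polished on both sides. Dry etch both patterns using backside alignment, then etch in 30% KOH at 80 °C, allowing roughly seven to eight hours. Photolithography handles 2 µm holes, while focused ion beam milling of bought windows is easier for just a few prototypes.

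Include chip labels, cleaving lines and markers visible in your rig's camera. Leave room behind for the polymer and its electrode, and add a gold pad if you want to contact graphene.

Draw it in KLayout with a few hole sizes across the wafer, and have the cleanroom staff review it before booking. When assembling, transfer the flake first and apply polymer from behind, checking that it hasn't spread through the control holes onto the front.

Coating can wrinkle the flake, so check the reference area by AFM afterwards. A wrinkle that reaches a hole may carry real proton current over solid nitride, probably through water trapped beneath it. If one crosses your reference corner, use a flat patch of the margin instead, away from wrinkles and rims.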